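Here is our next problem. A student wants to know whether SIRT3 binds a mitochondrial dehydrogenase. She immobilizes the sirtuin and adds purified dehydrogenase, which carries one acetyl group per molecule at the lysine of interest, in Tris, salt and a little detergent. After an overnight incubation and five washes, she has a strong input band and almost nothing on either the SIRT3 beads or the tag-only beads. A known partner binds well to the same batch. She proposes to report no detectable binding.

Should we let her? You might hesitate, because an empty lane with a deacylase as bait can be misleading. That happens when the prey comes straight from living cells whose own sirtuins have already taken off the acyl group. The antibody still sees plenty of protein, but the bait is being offered its product. In that setting, you would give the cells nicotinamide before harvest and compare them with untreated cells.

Now look at what went into her tube. The prey is purified, and every molecule carries the acetyl group. Could the bait have removed it overnight? Sirtuins need NAD⁺ for that, and her buffer has none. So SIRT3 was offered exactly the form she meant to test, and there is nothing for a pretreatment to fix.

We therefore read the blot in the usual way. The input shows that prey was present, the known partner shows that the bait can bind, and the tag-only lane defines background. She should repeat the experiment and report no detectable binding under these conditions. Whether SIRT3 can deacetylate the protein during a fleeting encounter is a separate question for an activity assay.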